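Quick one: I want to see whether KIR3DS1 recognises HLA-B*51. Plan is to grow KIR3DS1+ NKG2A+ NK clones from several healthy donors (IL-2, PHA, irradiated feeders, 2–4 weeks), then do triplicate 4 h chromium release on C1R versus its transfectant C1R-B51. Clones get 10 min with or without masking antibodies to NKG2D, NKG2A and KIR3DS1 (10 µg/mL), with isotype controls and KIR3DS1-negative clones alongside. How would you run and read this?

Antibody masking was established on NK clones with defined receptors, tested against matched HLA-deficient and transfected targets. It relies on each antibody blocking one receptor and on the targets differing only in the introduced allele.

The first condition needs care because antibodies such as Z27 also bind KIR3DL1, which B*51 engages to inhibit killing. Selecting Z27-positive, DX9-negative clones resolves this.

The second could fail if HLA-F, a KIR3DS1 ligand, differed between targets. However, both share the C1R background, so HLA-F should mainly contribute to a common baseline. Mimicking recognition would require substantially more on the transfectant, which is possible but not the default expectation. Staining both lines checks this.

The plan is sound. Titrate effector-to-target ratios to avoid saturation, leave the antibodies in, and preferably use IgM or F(ab')2 reagents to avoid Fc effects. Mask NKG2A to release inhibition and NKG2D to lower background killing, then compare both targets with and without KIR3DS1 masking. Extra lysis of C1R-B51 that disappears with anti-KIR3DS1, and is absent in KIR3DS1-negative clones, supports B*51-dependent recognition, though it does not prove direct binding. Equal blocking on both targets indicates a shared ligand. Analyse donors separately, since their HLA types may affect responsiveness.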